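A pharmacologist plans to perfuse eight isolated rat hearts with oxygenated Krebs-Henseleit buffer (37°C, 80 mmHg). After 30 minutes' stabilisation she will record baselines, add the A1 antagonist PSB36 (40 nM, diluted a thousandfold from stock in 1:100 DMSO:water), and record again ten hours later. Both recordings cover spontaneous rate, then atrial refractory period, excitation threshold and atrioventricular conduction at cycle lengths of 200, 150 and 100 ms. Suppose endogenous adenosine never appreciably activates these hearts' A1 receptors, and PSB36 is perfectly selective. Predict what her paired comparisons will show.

Her comparisons will probably show substantial changes, none caused by PSB36. Expect a slower spontaneous rate, higher excitation threshold and slower atrioventricular conduction, with more block at short cycle lengths. Refractoriness may shift either way, and some hearts may fail altogether.

A selective antagonist does nothing when its receptors are inactive, and the final DMSO concentration, about 0.001%, is negligible. Ten hours of perfusion, however, far exceeds the few hours for which buffer-perfused hearts remain stable. Oedema and metabolic deterioration accumulate, and because the drug recording always comes last, pairing cannot remove them. She should record after roughly 20–30 minutes of exposure and compare the changes with time-matched vehicle hearts.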